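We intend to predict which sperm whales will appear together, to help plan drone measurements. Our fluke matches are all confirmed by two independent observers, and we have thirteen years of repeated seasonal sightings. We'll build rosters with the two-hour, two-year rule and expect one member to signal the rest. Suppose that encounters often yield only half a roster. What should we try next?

Misidentification would be most people's first guess, but independent confirmation makes it an unlikely explanation for so many absences.

Consider instead that you are forecasting from a list that remembers every qualifying association and ignores time apart. Lists of that sort overstate how reliably their members occur together.

One roster could contain two matrilines that often separate, or two units partway through merging. You would expect too many whales and perhaps waste flights searching for them. Cutting single bridging links may change nothing, since the halves can be richly connected.

Try reconstructing each roster's history. Calculate daily half-weight indices for each well-observed year, see whether modularity exceeds roughly 0.3, and check whether the modules match the halves you encounter. Then count their days together and apart by year. With fluctuating association, retain one unit but plan flights by labelled module. With a sustained rise towards constant company, list the original units separately, record their merger, and expect both together only once recent sightings support it.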